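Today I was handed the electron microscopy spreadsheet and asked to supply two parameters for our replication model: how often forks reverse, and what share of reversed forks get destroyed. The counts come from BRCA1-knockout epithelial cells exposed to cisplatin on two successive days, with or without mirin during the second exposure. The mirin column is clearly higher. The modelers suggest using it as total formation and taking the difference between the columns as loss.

I could inflate both parameters that way. Earlier exposure can favor repriming, and mirin suppresses the resulting detectable gaps and may push those forks into reversal. That redirection is unproven, but I can't assume the extra forks would otherwise have been destroyed.

I need matched DNA fibers to see whether nascent tracts actually shorten. I also need mirin-free reversal counts from the parental cells, whose forks are protected, after one exposure versus two. Intact knockout tracts plus falling parental reversal would favor reduced formation. Until then, I'll record "mirin-sensitive" and leave both parameters unassigned.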